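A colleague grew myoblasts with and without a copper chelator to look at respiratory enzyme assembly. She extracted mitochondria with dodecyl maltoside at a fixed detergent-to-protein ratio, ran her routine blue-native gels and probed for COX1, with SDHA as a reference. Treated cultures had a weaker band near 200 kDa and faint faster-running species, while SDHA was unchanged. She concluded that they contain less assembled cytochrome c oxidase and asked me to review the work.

Patterns like this arise because mild detergent frees membrane complexes largely intact, and bound Coomassie G-250 gives them the negative charge to move through a gradient gel. They separate roughly by size, and an antibody reveals the species containing its subunit. A weaker mature band therefore normally means less complete enzyme.

That reading becomes unsafe when the target is ATP synthase. The dye can break its F1 portion from Fo, producing an apparent intermediate, which is why its assembly should be measured by high-resolution clear-native PAGE. Here the probes are COX1 and SDHA, which belong to Complexes IV and II. Neither detects F1, and blue-native immunoblotting is suitable for both complexes. Her choice of gel was sound, and she can finish in the ordinary way.

1. She should keep the same detergent-to-protein ratio for every replicate, extract on ice and spin out insoluble material.
2. She should add G-250 as before and run equal amounts of treated and control protein together in the cold.
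3. After checking for even transfer, she should detect COX1 and SDHA at exposures that leave the strongest bands unsaturated.
4. She should identify mature Complex IV from the control lane and native markers, then measure it with local background subtracted.
5. She should divide that value by the Complex II signal from the same sample and express the ratio relative to the untreated control.
6. She should show the values from independent cultures, label them semi-quantitative and describe the smaller bands as COX1-containing subcomplexes.

Her conclusion stands, and it fits the enzyme's need for copper. These blots alone do not distinguish slower assembly from faster degradation, but her statement that there is less assembled enzyme covers either. I see no reason to ask her for a different electrophoresis system.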